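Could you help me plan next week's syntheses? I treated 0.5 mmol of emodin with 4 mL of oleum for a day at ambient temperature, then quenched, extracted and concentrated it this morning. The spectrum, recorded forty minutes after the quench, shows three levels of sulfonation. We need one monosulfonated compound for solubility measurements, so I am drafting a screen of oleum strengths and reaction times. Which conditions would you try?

Hold off on the screen, because you can get your selectivity after the reaction. Away from oleum, emodin's surplus sulfonic acid groups come off again, and the loss does not stall at a disulfonated isomer.

Stir today's entire crude, unneutralized, in acetonitrile/hexane at ambient temperature. Expect essentially one monosulfonic acid in about three hours. Experience with this is limited, so confirm it by NMR after one and three hours, including both layers, any solid and an internal standard. Chromatograph as soon as the di- and trisulfonated signals have disappeared.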